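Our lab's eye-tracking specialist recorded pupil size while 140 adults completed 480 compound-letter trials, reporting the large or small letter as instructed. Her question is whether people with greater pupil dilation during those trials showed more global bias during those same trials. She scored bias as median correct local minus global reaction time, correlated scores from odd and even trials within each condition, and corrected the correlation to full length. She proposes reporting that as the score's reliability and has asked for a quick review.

Her approach is right. Split-half reliability misleads when it is used to choose a lasting trait measure or to forecast another day's scores. Directed letter bias can be consistent within a sitting yet retest at only about 0.3-0.4, so an apparently noisier matching task may serve those purposes better.

Here, pupil size and bias come from the same trials, and the claim concerns only that period. Any temporary state shared by the halves is part of what she wants to measure. Stability across days does not enter the calculation, and she needs neither a second visit nor a different task.

She should report 2h/(1+h), where h is her odd-even correlation, with an interval from resampling participants. Each half contains plenty of trials per median. As usual, she should inspect accuracy in each level-by-congruence cell, since values under 0.6 can identify someone responding to the wrong level. She can then correlate bias with dilation as planned and describe the result as an association during that session.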